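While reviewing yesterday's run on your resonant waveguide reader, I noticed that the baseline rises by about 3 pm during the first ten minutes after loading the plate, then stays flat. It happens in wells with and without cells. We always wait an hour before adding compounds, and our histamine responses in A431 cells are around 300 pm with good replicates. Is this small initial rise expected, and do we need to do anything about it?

Yes, that's expected, and you don't need to change anything. It is most likely the plate settling to the reader's temperature, since the resonant wavelength is sensitive to small temperature changes. Seeing it in cell-free wells too shows that it comes from the sensor and buffer rather than the cells.

The rise is only about 1% of your histamine response and ends some 50 minutes before you add compounds. Keep your one-hour wait, zero each well to the last few minutes before addition, and subtract the vehicle wells as usual. It would only deserve another look if the baseline started drifting right up to the time of addition.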